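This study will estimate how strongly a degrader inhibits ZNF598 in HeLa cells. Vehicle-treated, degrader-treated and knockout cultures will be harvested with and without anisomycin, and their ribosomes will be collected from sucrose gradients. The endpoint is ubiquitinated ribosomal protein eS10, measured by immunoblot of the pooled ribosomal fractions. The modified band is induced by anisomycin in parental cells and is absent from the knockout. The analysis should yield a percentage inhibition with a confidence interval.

We will quantify the band in the usual way. A readout understates inhibition when part of it survives ZNF598 loss, as anisomycin-induced halfmers do, which is why absorbance traces are scored on polysomes, 60S and 80S. Our band is absent from the knockout, so that concern does not apply. Within the blot's linear range, we will divide ubiquitinated eS10 by total eS10 and define Δ as the anisomycin value minus the unstressed value. Inhibition of ubiquitination will be 100 × (1 − Δdegrader/Δvehicle), with the confidence interval calculated from biological replicates.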